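Milk agar is meant to identify the Pseudomonas bacteria that help digest their community's protein supply. A clear halo earns a colony the label of cooperator. But halos mainly report one enzyme, and growth needs a second, which some halo-makers leave their neighbours to provide. Inspect only part of a job, and you overcount those who finish it.

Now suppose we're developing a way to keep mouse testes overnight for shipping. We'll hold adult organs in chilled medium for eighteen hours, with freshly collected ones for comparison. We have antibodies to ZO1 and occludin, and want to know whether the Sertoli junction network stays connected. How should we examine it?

This job also has two parts. The proteins must stay near the tubule's base, and they must form unbroken lines around the cells. Position is our halo, and continuity is our second enzyme. Check only the first, and we might approve storage that ruins the network.

Which preparation shows the second? For that you need some anatomy. The mesh runs parallel to the wall, so a cross-section meets it edge-on. You can see basal ZO1 and occludin together there even when the mesh has fallen into pieces.

So choose whole mounts. Tease out the tubules, fix them in 1% paraformaldehyde with 2 mM calcium chloride for five hours at 4°C, and stain for ZO1. Take confocal stacks and project only the near wall. Make sure your fresh controls show connected borders, then trace those borders in several regions of each stored testis.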